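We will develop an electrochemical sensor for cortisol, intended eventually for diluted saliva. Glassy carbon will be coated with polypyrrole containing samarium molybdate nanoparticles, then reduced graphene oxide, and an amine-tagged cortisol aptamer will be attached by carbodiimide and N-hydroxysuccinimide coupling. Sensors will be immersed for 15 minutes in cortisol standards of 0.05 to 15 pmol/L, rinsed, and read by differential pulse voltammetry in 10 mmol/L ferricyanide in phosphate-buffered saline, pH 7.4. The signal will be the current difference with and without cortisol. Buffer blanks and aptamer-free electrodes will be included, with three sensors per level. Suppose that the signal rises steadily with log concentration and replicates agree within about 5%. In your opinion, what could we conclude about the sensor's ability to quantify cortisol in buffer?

I first wonder whether 15 minutes is enough for capture to level off. It may not be, but a calibration needs only reproducible exposure. Even if uptake were proportional to time, a 15-second error would change it by under 2%, which is within the observed scatter.

I am more struck by the concentrations. Cortisol aptamers typically have nanomolar or weaker affinity, so I would expect roughly 1% occupancy or less, and I would ask whether drift or the stock solvent is producing the signal. However, soaking drift should be similar for separate sensors given the same 15 minutes, and would not rise steadily with concentration. An artefact would have to track the standards across the whole range, and the buffer blanks and aptamer-free electrodes should expose drift and solvent effects respectively.

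Provided those controls stay flat, I would conclude that the sensor gives a repeatable empirical calibration for cortisol in buffer at a fixed 15-minute exposure, over the part of 0.05 to 15 pmol/L that is clearly above the blank. Because the response is logarithmic, 5% signal precision may mean a considerably larger concentration error. Selectivity against related steroids and performance in saliva would remain to be established.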